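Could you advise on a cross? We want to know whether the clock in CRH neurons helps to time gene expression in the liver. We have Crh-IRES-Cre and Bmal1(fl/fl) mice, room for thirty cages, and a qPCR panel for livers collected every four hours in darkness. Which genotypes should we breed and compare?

Your readout lies far downstream of the cells you are altering, so it cannot tell you how many were altered. When an intervention reaches only some members of a population, the rest can keep its output going. People who transfect several plasmids together face a similar gap: for unknown reasons, many cells showing one marker fail to express the whole set, so the marker overstates success.

Your marker would be a Cre-positive genotype. If many CRH neurons kept BMAL1, the liver could receive its usual hormonal timing signal, and you might wrongly rule out their contribution.

The customary single copy of Crh-IRES-Cre can indeed leave BMAL1 in paraventricular CRH neurons, with corticosterone rhythms intact, presumably because recombination is incomplete. Not every lab finds this, so check in your colony. Cross the lines, backcross to Bmal1(fl/fl), and intercross the Crh(Cre/+); Bmal1(fl/fl) offspring. A quarter of the pups will be the Crh(Cre/Cre) knockouts you want. Genotype both Crh alleles to recognise them, and co-stain CRH and BMAL1 in one-copy and two-copy animals before expanding. Address side effects of the insertion by collecting livers from Crh(Cre/Cre); Bmal1(+/+) controls as well as Cre-negative littermates.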